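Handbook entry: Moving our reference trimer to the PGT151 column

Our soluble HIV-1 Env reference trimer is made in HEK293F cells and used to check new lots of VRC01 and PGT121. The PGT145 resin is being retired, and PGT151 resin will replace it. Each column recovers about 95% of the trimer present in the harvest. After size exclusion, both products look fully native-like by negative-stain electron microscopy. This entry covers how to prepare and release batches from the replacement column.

Use the ordinary release procedure and keep the existing acceptance ranges.

A change of column antibody needs more work when either column keeps only part of a heavily glycosylated antigen. The retained molecules can carry different glycans all over their surface, so binding can shift far from the capture site despite a native appearance. Here, both columns recover nearly all the trimer. They deliver essentially the same population, so any shift should be small, and a full epitope survey with site-specific glycan analysis is unnecessary.

1. Clarify the harvest and load it within the resin's established capacity. Overloading wastes trimer in the flow-through.
2. Wash, elute and exchange the buffer promptly, because long exposure to eluent can damage the protein.
3. Record recovery relative to the trimer loaded. This tracks resin wear and confirms that the column still collects almost everything.
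4. Run size exclusion and pool the usual fractions. This removes aggregates and smaller species consistently between batches.
5. Measure concentration by absorbance at 280 nm, since a concentration error would carry into the binding tests.
6. Run the routine gel and microscopy checks to confirm purity and assembly.
7. Test binding with qualified lots of VRC01 and PGT121, alongside a retained trimer batch. The retained batch helps distinguish a faulty assay from a faulty preparation.
8. Release the batch if it meets the existing ranges. Freeze single-use aliquots to avoid repeated thawing, and record the resin lot for traceability.

This entry covers the reference trimer only, because the same columns may recover much less of another Env construct.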